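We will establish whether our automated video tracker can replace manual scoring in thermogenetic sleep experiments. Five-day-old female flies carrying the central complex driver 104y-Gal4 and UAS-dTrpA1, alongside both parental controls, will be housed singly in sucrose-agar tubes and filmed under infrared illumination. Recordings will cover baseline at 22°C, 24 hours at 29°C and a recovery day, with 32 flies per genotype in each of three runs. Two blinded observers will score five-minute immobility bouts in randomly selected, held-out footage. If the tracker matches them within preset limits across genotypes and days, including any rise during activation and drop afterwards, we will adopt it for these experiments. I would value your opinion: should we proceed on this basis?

What we are asking of the tracker is that it reproduce human scoring of five-minute immobility bouts, so each risk has to be weighed against that aim. The obvious biological worry is that 104y-Gal4 also expresses outside the central complex, and activating those neurons could suppress movement without producing sleep. Neither a camera nor an observer could settle that from stillness alone. It matters for later claims about sleep circuits, but it applies equally to manual scoring and does not undermine a test of whether one method can replace the other.

A more direct risk is that tracking errors change with the condition. Warmth alters locomotion, and activated flies may adopt unusual postures, groom or twitch in place. A tracker could call these flies immobile when an observer would not. However, we require agreement across genotypes and days, including the activation period, so such a bias should show up as a failed validation. The same holds for condensation or changes in image contrast at 29°C. Infrared illumination keeps the flies visible at night with little disturbance.

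We might also get flattering agreement by tuning the software on the test footage, or by using flies that hardly ever move. Held-out footage and preset limits address the first. Baseline, recovery and both parental controls provide a range of activity that addresses the second, and the tracker must reproduce any rise and fall as well. Heat itself changes sleep, but both methods see the same footage, so this cannot create a false match.

I would proceed as planned and adopt the tracker if it meets the limits. I am fairly confident that this would establish it as a substitute for manual immobility scoring in these experiments, with little risk of an important scoring bias going unnoticed.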